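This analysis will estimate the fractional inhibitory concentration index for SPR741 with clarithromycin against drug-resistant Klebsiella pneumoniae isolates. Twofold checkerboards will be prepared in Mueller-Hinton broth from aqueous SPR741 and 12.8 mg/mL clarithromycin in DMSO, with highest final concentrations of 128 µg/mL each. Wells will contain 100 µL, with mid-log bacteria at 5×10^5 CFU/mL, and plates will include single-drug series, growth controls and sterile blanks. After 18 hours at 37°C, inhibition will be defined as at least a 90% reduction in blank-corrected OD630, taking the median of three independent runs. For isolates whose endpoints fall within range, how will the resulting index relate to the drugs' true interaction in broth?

Broth checkerboards were built around soluble, stable antibiotics, and they assume that the concentration you add is the one the bacteria meet, that the solvent is inert and that turbidity reflects growth. Your two compounds are worth checking against those assumptions.

Clarithromycin is poorly soluble in water and brings DMSO with it. Your highest concentration is a hundredfold dilution of the stock, giving 1% DMSO, which Klebsiella tolerates well. It would generally take several percent to affect growth appreciably, and the combination wells that determine a synergistic index will contain much less if the solvent is diluted with the drug. Clarithromycin is also mostly protonated at broth pH, which helps it dissolve. Any precipitation would be most likely in concentrated intermediates or the top wells, and it would have to remove around half the drug to shift an endpoint by a full dilution. That is unlikely for endpoints within your range.

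SPR741 is a cationic polymyxin derivative, so some may stick to plastic. That loss is saturable and matters most at low concentrations. However, SPR741 has little activity alone, so its single-drug MIC will be high, where the fractional loss is small. In combination, a low concentration contributes little to the index anyway. For illustration, with an MIC of 64 µg/mL and a combination concentration of 2 µg/mL, even losing half of the latter changes its term by only about 0.016. That is small beside the usual synergy threshold of 0.5.

For isolates with endpoints in range, your index should therefore reflect the true interaction in this broth, within the normal resolution of twofold dilutions. Since SPR741 disrupts the outer membrane that normally excludes clarithromycin, I would expect values at or below 0.5 in responsive isolates, and you can read those as real in vitro synergy.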